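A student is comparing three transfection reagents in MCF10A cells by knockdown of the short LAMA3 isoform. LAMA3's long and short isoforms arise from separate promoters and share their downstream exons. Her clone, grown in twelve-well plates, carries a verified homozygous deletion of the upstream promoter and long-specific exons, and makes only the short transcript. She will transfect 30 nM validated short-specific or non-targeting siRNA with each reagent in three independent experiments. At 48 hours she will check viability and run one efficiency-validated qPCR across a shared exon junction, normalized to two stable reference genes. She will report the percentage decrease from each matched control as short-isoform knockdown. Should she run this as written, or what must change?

A qPCR measures knockdown faithfully when the transcripts it counts are the ones the siRNA is meant to remove. In ordinary MCF10A cells, a shared LAMA3 junction could count both isoforms, so untouched long transcript would make knockdown look weaker. This clone has a verified homozygous deletion and makes only the short transcript. Here, the shared junction therefore reports the short isoform alone, and isoform-specific primers would add nothing.

Removing the upstream promoter might have changed how strongly the short promoter works. However, every treated well is compared with a control from the same clone, so any shift in baseline is already in the denominator. All three reagents also face the same cells, which keeps the comparison fair.

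Next, think about what the reagents themselves might do. Transfection can stress cells or change their density, and either could alter laminin expression. Giving each reagent its own non-targeting control at the same siRNA concentration accounts for this. Two stable reference genes correct for differences in RNA input, while the viability check will reveal a reagent that achieves its knockdown at the cost of killing cells.

Finally, consider the dose and timing. A validated siRNA at 30 nM, read at 48 hours, is a normal setting for messenger RNA knockdown. Laminin protein can linger in the matrix, but she is measuring the transcript. The reagents might all perform similarly at this dose, which would still be a valid result for her conditions. The assay's efficiency is validated, and three independent experiments will show how repeatable any differences are.

She should run it as written. I am confident that, in this clone, the percentage decrease from each matched control measures short-isoform knockdown.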